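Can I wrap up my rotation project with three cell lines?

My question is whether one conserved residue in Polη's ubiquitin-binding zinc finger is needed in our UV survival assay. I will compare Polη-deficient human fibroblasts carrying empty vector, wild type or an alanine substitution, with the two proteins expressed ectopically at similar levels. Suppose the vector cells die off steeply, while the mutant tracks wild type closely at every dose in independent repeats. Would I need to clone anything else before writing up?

Compare the mutant directly with wild type at the doses where the vector cells clearly die, because that is where a defect could show. Normalize each line to its own unirradiated wells, and plot the difference with its confidence interval across repeats. With the close agreement you describe, you have full rescue and need no further cloning.

Extra constructs matter when a zinc finger point mutant rescues poorly and someone wants to call the domain essential. In these fibroblasts, such mutants can accumulate poorly on chromatin and do much worse than a nuclear-targeted truncation lacking the whole finger. A failure therefore calls for both designs and chromatin fractionation. Your mutant would be protecting as well as wild type, leaving no failure to explain.

Keep the claim to what you tested, since it would not show that the entire finger is unnecessary or that the same holds at native expression. Present the three curves with the expression blot, and write that the residue is dispensable for UV survival in this ectopic rescue assay.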